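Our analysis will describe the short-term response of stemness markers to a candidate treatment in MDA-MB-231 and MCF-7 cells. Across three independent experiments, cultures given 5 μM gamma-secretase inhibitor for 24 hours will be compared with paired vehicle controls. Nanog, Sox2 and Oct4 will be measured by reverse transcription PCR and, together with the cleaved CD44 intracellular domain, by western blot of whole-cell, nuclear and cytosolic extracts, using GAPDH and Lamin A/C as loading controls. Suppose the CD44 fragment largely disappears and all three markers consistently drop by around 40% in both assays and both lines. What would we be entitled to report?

It helps to check first that the dose and timing can produce what you describe. Common gamma-secretase inhibitors act in cells at roughly nanomolar to submicromolar concentrations, so 5 μM should block most cleavage, as the loss of the CD44 fragment confirms. These transcription factors and their messages generally turn over in hours to about a day, so a 40% fall within 24 hours is plausible. Selective loss of a marker-rich subpopulation would need to remove cells carrying about 40% of the signal in a single day. That is less likely than reduced expression, unless you see obvious toxicity.

The same dose will also block cleavage of Notch, ErbB-4 and other substrates. The Notch intracellular domain lasts only a few hours, so its signalling would fall well within your window, and it could account for some or all of the decrease. That would matter greatly if you claimed that the CD44 fragment controls these genes. Your stated aim, however, is to describe the response to the treatment, and that response is real whichever substrate carries it. The paired vehicle cultures are the right comparison for that purpose.

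You would be entitled to report that 5 μM inhibitor for 24 hours largely eliminated the cleaved CD44 intracellular domain and lowered Nanog, Sox2 and Oct4 mRNA and protein by about 40% relative to vehicle, in both MDA-MB-231 and MCF-7 cells across three independent experiments. Describe the marker decrease as accompanying loss of the fragment. Attributing it to CD44 would require something like rescue with the expressed intracellular domain, and claiming reduced stemness would require a functional assay, but your descriptive conclusion needs neither.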